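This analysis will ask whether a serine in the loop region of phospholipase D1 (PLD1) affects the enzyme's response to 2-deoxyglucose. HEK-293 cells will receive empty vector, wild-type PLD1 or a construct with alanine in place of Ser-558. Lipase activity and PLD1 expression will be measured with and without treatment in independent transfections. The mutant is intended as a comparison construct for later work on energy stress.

The alanine construct will be analyzed in the standard way. A substitution defeats this kind of test when it removes basal activity, since the enzyme then cannot respond for any reason. Limited, anecdotal evidence raises that concern for alanine at Ser-505, where glutamine is used instead. Our site is Ser-558. Although it lies in the same loop, it is not a target of AMP-activated protein kinase, and alanine there leaves PLD1 active and responsive.

The construct will be sequenced in full. Within each transfection, we will subtract the empty-vector activity for the corresponding treatment and compare constructs at matched expression, as judged by immunoblot. Unstimulated activity will be reported first, as is routine for any phosphosite mutant.

We will then divide treated by untreated activity for each construct and report the mutant's response relative to wild type with a confidence interval, treating each independent transfection as one replicate. We expect the mutant to retain both basal activity and stimulation. No glutamine variant is needed, and the work will proceed with S558A.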